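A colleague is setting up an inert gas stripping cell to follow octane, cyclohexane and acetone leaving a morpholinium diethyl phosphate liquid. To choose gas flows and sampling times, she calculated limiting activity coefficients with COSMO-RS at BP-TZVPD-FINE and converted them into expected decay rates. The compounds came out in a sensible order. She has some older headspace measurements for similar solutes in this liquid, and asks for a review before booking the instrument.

The hydrocarbon runs may take much longer than scheduled. Stripping rate is approximately proportional to γ∞, and in diethyl phosphates FINE tends to exaggerate alkanes about tenfold and cycloalkanes about fivefold. A sensible order survives errors that large.

She should keep FINE for acetone, since it handles ketones, alcohols and ethers best, and start from BP-SVP-AM1 for the hydrocarbons. Although cheapest, it generally comes closest, with some underestimation. Falling back on BP-TZVP would deepen that underestimation.

Not every laboratory finds this pattern, so she should test it with her headspace data:

1. Calculate those solutes at all three levels, preparing ions and solutes to match each parametrization.
2. If the ions were separate components, halve γ∞ unless the program has done so.
3. Compute the mean and root mean square of ln(predicted/measured) within each family, and adopt the level with the lowest root mean square.

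She can then rebuild the schedule, leaving room for decays about twice as fast or slow as predicted.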